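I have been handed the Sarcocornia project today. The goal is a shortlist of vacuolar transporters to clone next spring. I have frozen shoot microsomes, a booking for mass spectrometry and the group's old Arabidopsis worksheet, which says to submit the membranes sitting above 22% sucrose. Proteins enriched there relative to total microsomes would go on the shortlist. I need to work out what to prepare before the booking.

My shortlist will only mean something if the submitted fraction contains the bulk of the tonoplast. The worksheet assumes that membrane is lightest. Yet in the related Salicornia bigelovii, its estimated density is 1.11–1.13 g/mL, equivalent to about 26–31% sucrose. If mine is similar, most will pass through 22%, and real vacuolar transporters could appear depleted. I would reject the very proteins I want.

I cannot assume one species' estimate transfers, so I will map an aliquot first. I need a continuous 20–45% (w/w) gradient, spun cold at 100,000 × g for 14 hours. Twelve fractions, each with a refractometer reading and a V-ATPase blot, should show where most of the marker lies.

Then I can choose layers. Should the peak span 27–30%, I would pour 25% over 32% and submit that interface.

Going deeper may bring other membranes along, so I will also probe for plasma membrane, thylakoids, endoplasmic reticulum and mitochondria. Wherever those overlap my peak, I will treat vacuolar assignments as provisional.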